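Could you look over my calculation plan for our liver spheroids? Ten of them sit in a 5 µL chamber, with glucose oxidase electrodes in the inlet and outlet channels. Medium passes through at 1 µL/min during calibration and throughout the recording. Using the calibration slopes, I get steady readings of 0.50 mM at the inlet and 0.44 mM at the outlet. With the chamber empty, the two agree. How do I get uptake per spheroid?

You can use those concentrations in an ordinary mass balance.

Oxidase electrodes respond to the hydrogen peroxide that their enzyme generates, and they can mislead when a few microliters are left standing over them. Peroxide may then collect and mask the fall in glucose. Your medium moves at 1 µL/min the whole time, carrying peroxide away just as it did during calibration. The slopes therefore apply, and there is no reason to model accumulation.

Multiply the flow rate Q by the concentration difference and divide by the number of spheroids N:

Uptake = Q·(Cin − Cout)/N.

Your difference is 0.06 mM, which equals 60 pmol/µL. At 1 µL/min, the chamber consumes 60 pmol/min, or 6 pmol/min per spheroid. The agreement in the empty chamber shows that the device itself contributes little to that difference.

Average over the steady part of each recording, and recalibrate at the end, because modest drift matters when you subtract similar readings. Repeat with fresh loadings, and report the rate together with the inlet concentration.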